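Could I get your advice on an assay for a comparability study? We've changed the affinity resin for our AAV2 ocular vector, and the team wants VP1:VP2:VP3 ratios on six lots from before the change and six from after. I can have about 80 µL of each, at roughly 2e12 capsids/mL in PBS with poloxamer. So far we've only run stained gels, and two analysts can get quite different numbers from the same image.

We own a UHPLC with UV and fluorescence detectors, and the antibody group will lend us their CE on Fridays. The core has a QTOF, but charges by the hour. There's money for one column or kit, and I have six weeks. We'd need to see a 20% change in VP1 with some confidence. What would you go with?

I'd buy a 300 Å amide HILIC column, 2.1 × 150 mm, and run it near 25 °C on your UHPLC with intrinsic fluorescence. You have only about 12 µg/mL of protein, or 1 µg per lot, which fluorescence can handle without labelling. Fixed integration rules will also remove most of the analyst disagreement.

Keep the column cool because heat weakens HILIC retention, and AAV2's VP1 and VP2 elute close together. At 60 °C, overlap can credit enough VP1 to VP2 to exceed the change you're looking for, even with three visible peaks and tight replicates.

Start with 0.1% DFA in both water and acetonitrile at 0.1 mL/min, exciting at 280 nm and reading at 350 nm. Load at 85% acetonitrile, drop quickly to 64.5%, then run to 58.5% over 21 minutes and adjust around the peaks. The capsids dissociate on the column, so inject them directly. Large aqueous injections ruin the separation, so stack three to five 1 µL injections under loading conditions before one gradient.

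Spend two weeks developing the method on spare material, conditioning the column until areas stabilise. The best temperature may differ on your column, so compare 25, 45 and 60 °C and choose by VP1/VP2 resolution. Use the third week to check linearity, recovery, carryover and precision across days, aiming for a CV below 5% on VP1. Then run all twelve lots in triplicate from low-binding vials, interleaving old and new with a common reference. That leaves time and sample for repeats. Book an hour or two on the QTOF to assign the peaks and check for overlap, using DFA and your most concentrated material. Report area percentages, or correct for tryptophan content to approximate molar ratios.

Six lots per side gives you roughly 80% power to see a 20% change if the total CV, including lot variation, is about 11%. Agree the acceptance margin beforehand and judge the 90% confidence interval of the difference against it, since a nonsignificant test doesn't establish comparability.

CE-SDS is a good alternative if the borrowed instrument has laser-induced fluorescence, but it adds labelling and you only get six Fridays. With UV alone it would struggle at this concentration. If HILIC isn't resolving by week three, fall back on that labelled CE method, or on replicate gels with a fluorescent stain and locked densitometry settings.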